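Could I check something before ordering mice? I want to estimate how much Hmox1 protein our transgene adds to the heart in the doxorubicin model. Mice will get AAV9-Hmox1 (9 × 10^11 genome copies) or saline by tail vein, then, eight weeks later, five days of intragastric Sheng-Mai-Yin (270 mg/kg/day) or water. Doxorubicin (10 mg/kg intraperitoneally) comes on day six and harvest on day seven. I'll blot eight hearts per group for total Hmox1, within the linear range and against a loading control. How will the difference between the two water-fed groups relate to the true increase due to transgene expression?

The straightforward reading is that AAV9-Hmox1 minus saline, in the water-fed mice, gives the increase due to the transgene. Both groups get the same gavage and doxorubicin, so the endogenous Hmox1 those induce is represented on both sides, and Sheng-Mai-Yin doesn't enter the comparison.

What gives me a moment's pause is that saline contains no vector, and Hmox1 is a stress-responsive gene. If the capsid or vector DNA induced it, you would credit that to the transgene and overestimate the increase. For that to matter, though, the response would have to persist in the heart nearly nine weeks after injection and be sizeable beside the transgene's own output.

Is that likely? AAV provokes a fairly mild innate response that subsides over days, and induced Hmox1 protein turns over within roughly a day or so once the stimulus has gone. Your dose works out at roughly 4 × 10^13 genome copies per kilogram for a 25 g mouse, which is within the usual range for cardiac delivery and generally well tolerated by the mouse heart. Meanwhile, AAV9 expression should be strong and at its plateau by eight weeks. The main stress on these hearts at harvest will be the previous day's doxorubicin, which both groups share. Any remaining effect of the vector itself should be small beside the transgene signal and lost in the variation between mice, so I wouldn't order an extra group for this estimate.

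So the straightforward reading holds, and the difference should closely approximate the true increase, within the precision of eight hearts per group. Run both groups on the same blots, normalise to the loading control, and report the difference or fold change with its confidence interval as the net Hmox1 added by the transgene under doxorubicin.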